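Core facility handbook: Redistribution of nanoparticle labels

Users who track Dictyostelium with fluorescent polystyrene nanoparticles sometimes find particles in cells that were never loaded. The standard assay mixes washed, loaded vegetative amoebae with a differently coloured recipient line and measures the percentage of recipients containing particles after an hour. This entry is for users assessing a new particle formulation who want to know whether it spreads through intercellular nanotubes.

Particle-positive recipients can arise when cells swallow released particles, take material from a neighbour, or receive it along a tube. The readout pools these routes, so separating them calls for a culture that really lacks tubes.

1. **Select 50 µM cytochalasin D for that culture.** Actin inhibitors are not interchangeable here. Latrunculin B at 10 µM drives tube numbers up by a factor of about 25, and tubes also appear in 5 µM latrunculin A. Microtubules may provide their support. Subtracting a latrunculin reading could conceal real spread.
2. **Include vehicle, 10 µM latrunculin B, and a two-drug mixture.** Resting cultures have only around one tube per hundred cells, so empty fields mean little. Latrunculin supplies tubes to detect, and the mixture shows whether cytochalasin eliminates them.
3. **Balance the solvent.** Use 0.35% DMSO everywhere if your stocks are 20 mM cytochalasin and 10 mM latrunculin, so that solvent effects cancel.
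4. **Expose cells for 20–60 minutes at 22 °C and maintain the exposure during the assay.** Latrunculin's effect mostly fades within half an hour of removal.
5. **Collect live optical sections 0.2–0.5 µm apart.** Fixing damages the structures. Cover at least ten fields per treatment on three independent occasions, totalling about 1,000 cells.
6. **Score fine bridges that rise off the surface.** Use brightfield or membrane dye before it is internalized, since actin markers become discontinuous. Divide both bridge counts and connected-cell counts by total cells, then multiply by 100.
7. **Accept the control only if latrunculin alone gives abundant tubes and both cytochalasin cultures have practically none.** Evidence is confined to vegetative Dictyostelium in HL5 and does not establish effects on particle transfer. Recheck in other media, altering dose or duration as needed.
8. **Report vehicle minus cytochalasin as cytochalasin-sensitive spread.** Reduced particle ingestion or motility could also explain a difference, so confirm passage through bridges by time-lapse imaging.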